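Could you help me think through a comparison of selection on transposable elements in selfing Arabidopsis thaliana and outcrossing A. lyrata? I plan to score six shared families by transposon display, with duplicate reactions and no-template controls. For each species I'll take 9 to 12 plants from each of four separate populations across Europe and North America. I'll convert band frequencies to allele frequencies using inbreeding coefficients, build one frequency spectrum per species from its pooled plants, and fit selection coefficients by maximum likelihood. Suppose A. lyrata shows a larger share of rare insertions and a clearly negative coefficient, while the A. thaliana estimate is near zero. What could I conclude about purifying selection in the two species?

Let's draw four populations of ten plants and give one of them a neutral insertion that has drifted to fixation. Locally its frequency is 100%, but after pooling we see it in 25% of plants. A model of one interbreeding population explains a shortage of high-frequency insertions by selection, although here geography alone produced it. For this to matter, many insertions must be private to one population or region. That is likely in A. lyrata, whose European and North American populations are deeply diverged. A. thaliana is structured too, but its North American plants are recent introductions from Europe and share much of that variation. We therefore cannot expect the bias to cancel.

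Now let's convert that band to an allele frequency. In the selfer, 25% of plants means about 25% of alleles. In the outcrosser, applying random mating to the pooled sample gives 1 − √0.75, or about 13%. The same distribution now looks twice as rare in A. lyrata. We avoid that error by converting within populations first, although the pooling problem remains.

We also need to remember that the fit estimates effective size times selection, assuming demographic equilibrium. A smaller effective size or founder events could put A. thaliana near zero even if its insertions are equally harmful, and such effects could easily be as large as the contrast we want to measure.

So we could conclude that the pooled spectra differ, but not that purifying selection is stronger in A. lyrata or absent in A. thaliana. Pooling probably exaggerates the negative A. lyrata estimate. We should estimate frequencies and fit each population separately, then compare them with neutral markers from the same plants under a demographic model. If insertions remain rarer than neutral variants within A. lyrata populations, and that excess is greater than in A. thaliana, we have evidence for more effective selection in the outcrosser.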